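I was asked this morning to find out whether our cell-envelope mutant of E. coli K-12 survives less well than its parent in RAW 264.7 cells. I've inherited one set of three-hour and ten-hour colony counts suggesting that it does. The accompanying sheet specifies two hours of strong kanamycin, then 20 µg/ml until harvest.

Those last seven hours bother me. The cells will pinocytose kanamycin, and if the envelope defect makes the mutant more sensitive, that alone could mimic poor survival. Showing that 20 µg/ml spares it in medium wouldn't settle what happens inside. I'll keep the brief kill, rinse three times, and switch to medium without any antibiotic, including pen/strep. To catch regrowth, I'll plate supernatants early, midway and last thing, looking for counts far below the lysates. I'll believe the phenotype if the mutant's final-to-baseline ratio is still lower under those conditions.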